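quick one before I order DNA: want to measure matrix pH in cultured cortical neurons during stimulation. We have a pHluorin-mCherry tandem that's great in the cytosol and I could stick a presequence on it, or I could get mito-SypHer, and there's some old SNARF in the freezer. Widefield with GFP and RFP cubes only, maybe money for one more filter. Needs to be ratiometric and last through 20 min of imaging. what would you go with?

I'd get mito-SypHer, preferably the brighter SypHer3s, and spend the filter money on an exciter around 420 nm. The matrix rests near pH 7.8, which suits SypHer, whereas pHluorin (pKa about 7.1) is approaching saturation. SNARF is hard to confine to mitochondria and needs different emission filters.

1. Check that your lamp and GFP dichroic work at 420 nm. You'll also need to switch exciters, so without a filter wheel or switchable LEDs, budget for a whole cube.
2. Transfect around DIV 7 to 9 and image two or three days later.
3. Take the background-subtracted ratio of GFP excitation to 420 nm excitation, collecting green emission for both. Start with 100 to 200 ms exposures, 2 × 2 binning and a pair every 5 seconds, keeping the violet light low.
4. Run an unstimulated 20 minutes to check drift, then confirm the response with 10 to 20 mM ammonium chloride.
5. Calibrate at the end in high potassium buffers from pH 7 to 9, with about 10 µM nigericin and 5 µM monensin.

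If you can't add violet excitation, targeting your tandem with two to four COX8 presequence copies will report acidification but largely miss alkalinization. Either way, record cytosolic pH in sister dishes with your existing tandem, since stimulation acidifies the cytosol and the matrix often follows.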